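Anyone running a binding assay would assume that excess unlabelled antibody fragment displaces only receptor-bound label. Yet when the labelled fragment carries a cell-penetrating peptide, binding can also fall on cells lacking the receptor, possibly because nonspecific contacts are displaced. Subtraction then inflates specific binding.

Cell biologists similarly trust bafilomycin to halt lysosomal digestion and expose proteins delivered there. Prolonged treatment can instead leave a protein in the Golgi, probably because its exit needs the same proton pump. Both reagents act beyond the process they are meant to isolate.

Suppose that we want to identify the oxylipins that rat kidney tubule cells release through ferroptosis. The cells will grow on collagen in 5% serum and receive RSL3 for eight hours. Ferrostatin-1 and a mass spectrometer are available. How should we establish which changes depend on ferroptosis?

Ferrostatin-1 would be our blocker, and ordinary prostaglandin synthesis corresponds to the nonspecific binding or Golgi exit. The drug can lower basal release in mouse fibroblasts. In tubule cells this is only a suspicion, but it would exaggerate ferroptosis dependence.

Run vehicle, RSL3, ferrostatin-1, both drugs, and cell-free medium, matching serum and time. Comparing ferrostatin-1 with vehicle should reveal any basal suppression. A return to untreated levels is insufficient, so ask whether both drugs together give about the same concentration as ferrostatin-1 alone, with a ratio clearly below that of RSL3 to vehicle. Count as released only those oxylipins exceeding both vehicle and cell-free medium, since dying cells may simply leave serum lipids unconsumed.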